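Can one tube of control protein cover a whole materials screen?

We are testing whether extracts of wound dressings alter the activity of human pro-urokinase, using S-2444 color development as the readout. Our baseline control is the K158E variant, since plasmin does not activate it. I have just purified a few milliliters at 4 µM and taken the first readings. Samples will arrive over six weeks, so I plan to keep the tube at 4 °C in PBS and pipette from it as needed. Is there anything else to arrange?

Yes, put 10 mM benzamidine in that stock today, at pH 7.4. Urokinase seems able to cleave after residue 158 even when it is glutamate. Your baseline could climb severalfold in a month, making early and late dressings look different for reasons unrelated to the materials.

Whenever samples arrive, pass one portion through a size-exclusion column into plain PBS, doing any concentrating beforehand. Carried-over benzamidine would suppress the signal. Use the eluate straight away and throw out the remainder. Good starting conditions are 100 nM protein, 50 µM substrate, and 37 °C, with a blank and two-chain urokinase alongside. Treat your wild type the same way.

The case for this cleavage rests on small rate changes and mass spectrometry, and six weeks of protection is not established. Track the extract-free control against the two-chain standard from day one, and make more protein if it rises beyond replicate scatter. Run reducing and nonreducing gels too, because activated enzyme coelutes with the precursor. Bands appearing around 36 and 24 kDa upon reduction signal activation.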